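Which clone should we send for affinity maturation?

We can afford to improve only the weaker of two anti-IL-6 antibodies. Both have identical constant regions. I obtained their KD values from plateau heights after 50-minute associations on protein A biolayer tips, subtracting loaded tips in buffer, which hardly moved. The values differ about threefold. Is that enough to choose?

Fifty minutes on protein A leaves time for substantial antibody loss. Antigen binding accelerates that loss for some clones, even among those sharing constant regions, and quiet buffer tips cannot reveal it. Shedding can flatten curves prematurely and could reverse your ranking.

Before spending anything, remeasure both clones covalently attached to amine-reactive tips. If shapes or constants disagree with capture, choose using the covalent values. To diagnose the discrepancy, watch captured antibody in your highest IL-6 concentration for up to two hours, looking for a raw decline exceeding buffer and unrelated-protein controls.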